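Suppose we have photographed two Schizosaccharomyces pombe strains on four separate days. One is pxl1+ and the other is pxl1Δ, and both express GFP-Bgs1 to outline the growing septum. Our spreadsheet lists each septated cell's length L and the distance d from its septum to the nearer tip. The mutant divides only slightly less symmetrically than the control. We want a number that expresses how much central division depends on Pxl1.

A centered septum lies at L/2, so percent displacement is 100 × (L/2 − d)/L. Consider the fraction of septa exceeding 10%.

Let that fraction be W in untagged wild type. Deleting pxl1 lets rings slide before septum appears, raising it to W + E. We want E.

Now let the tag change the control by a and the mutant by b. Our spreadsheet gives:

(W + E + b) − (W + a) = E + (b − a).

A shared tag therefore cancels only if a equals b. Control septa are already centered, so a is about zero. However, GFP-Bgs1 partially rescues pxl1Δ sliding and septation, making b negative. Our modest difference probably underestimates E.

Recovering E requires an untagged pair. Score all four strains with Calcofluor White, keeping other markers identical. Report the untagged difference as E, and subtract it from the tagged difference to obtain the bias, with a confidence interval across days. Negative bias indicates suppression.

Similar rescue is reported for an rng2 mutant, but the pxl1Δ evidence involves one construct, so b must be measured in our own strains.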